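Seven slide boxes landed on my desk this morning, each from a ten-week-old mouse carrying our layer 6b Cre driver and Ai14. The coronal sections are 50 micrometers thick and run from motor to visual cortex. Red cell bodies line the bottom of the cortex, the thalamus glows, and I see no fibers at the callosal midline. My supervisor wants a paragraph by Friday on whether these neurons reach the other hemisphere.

Would I see a lone crossing axon in this material? I have no evidence that I would. The thalamus glows because many fibers overlap there, and the same labeling could leave a scattered pathway completely dark. Looking in the opposite cortex will not rescue these slides, since both sides have their own red branches. An eighth box would be no better.

So the answer needs new animals with strong labeling in a single hemisphere and a second color. I will start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, which puts GFP in the membranes of Cre-expressing cells, and perfuse after three to four weeks.

I want separate motor, somatosensory and visual injections, because sensory sites may give less consistent crossings than motor ones. Each group must include large injections. I will log the size beside each animal's outcome so that I do not mistake too few labeled cells for a missing pathway.

At the microscope, I will first make sure that green somata contain tdTomato, sit in layer 6b and occur only on the injected side. Then I will work section by section through the callosum and the far cortex, beginning in the corresponding area. I must search that cortex even if the midline looks empty, as arbors can be detectable when the crossing is not.

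Finding axons would establish the projection without telling me what proportion of cells contribute. Finding none would let me report the areas and sizes tested, and I would propose biotinylated dextran amine labeling with single-axon reconstruction to strengthen that. This caution rests on limited work in one line, and some reporter negatives are real.

Friday's paragraph will say, "We detected no tdTomato axons in the corpus callosum. Because Ai14 can miss projections, contralateral innervation remains possible." I will leave out any suggestion that it is negligible.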